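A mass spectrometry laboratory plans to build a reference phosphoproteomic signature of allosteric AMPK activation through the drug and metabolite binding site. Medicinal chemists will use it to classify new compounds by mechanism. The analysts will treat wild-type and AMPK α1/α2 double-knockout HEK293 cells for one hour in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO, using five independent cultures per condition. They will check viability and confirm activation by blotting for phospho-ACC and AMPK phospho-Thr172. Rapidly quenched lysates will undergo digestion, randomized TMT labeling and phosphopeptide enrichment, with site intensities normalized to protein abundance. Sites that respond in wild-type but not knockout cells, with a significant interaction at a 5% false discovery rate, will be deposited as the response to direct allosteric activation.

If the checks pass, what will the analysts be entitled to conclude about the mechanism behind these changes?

The knockout comparison asks whether a response needs AMPK. If MK-8722 inhibits an unrelated kinase equally in both lines, the resulting changes should fail the interaction test. Matched DMSO accounts for the solvent, serum withdrawal is shared by all groups, and protein normalization separates phosphorylation from abundance. Those explanations are reasonably well covered.

The proposed label, however, also claims how AMPK was switched on, and here the concentration matters. MK-8722 activates purified AMPK at nanomolar concentrations. Cells generally need more, but 10 µM, with no serum protein to bind the drug, is likely to be well beyond what the site requires. Once that site is full, extra compound adds little direct activation while continuing to engage weaker targets. If one of those impairs ATP production, AMP and ADP will rise and activate AMPK through its γ subunit. An hour is ample time for this. It is a risk, and nothing given shows that it actually happens.

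Follow that possibility through the experiment. The additional phosphorylation would appear in wild-type cells, vanish in the knockout and pass the statistical test, because both routes need the same catalytic subunits. Cells could remain viable through modest energy stress. Phospho-ACC would rise either way, and so could phospho-Thr172, since both drug binding and nucleotide binding can protect it from phosphatases. Every check could therefore pass with a mixed mechanism.

For the chemists, this could mean that a mitochondrial poison matches the reference as well as a clean direct activator does. Even a pure signature would probably overlap heavily with energy stress, since the same kinase acts in both cases.

The analysts can thus conclude with good confidence that these are AMPK-dependent responses to 10 µM MK-8722 under the stated conditions, including effects relayed through downstream enzymes. They should deposit them under that description. Before attributing them to direct allosteric activation, they should show that the signature holds at the lowest concentration giving full ACC phosphorylation with adenine nucleotide ratios unchanged, and that it is lost in cells whose drug binding site is disabled but whose AMPK still responds to energy stress.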